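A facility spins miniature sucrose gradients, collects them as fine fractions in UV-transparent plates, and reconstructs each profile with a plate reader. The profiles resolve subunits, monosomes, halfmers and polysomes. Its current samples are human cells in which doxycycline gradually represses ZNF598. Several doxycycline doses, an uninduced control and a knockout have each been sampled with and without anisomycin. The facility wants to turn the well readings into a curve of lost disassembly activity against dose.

Anisomycin moves ribosomal material from polysomes into both 60S and 80S in a way that ZNF598 loss suppresses, whereas the halfmers it induces persist without ZNF598.

Sum the blank-corrected wells for each region, divide by total ribosomal absorbance, and define Δ as the anisomycin value minus the unstressed value. Write Δ = B + aS, where B is the ZNF598-independent response, S is the full dependent response, and a is the share of that response remaining.

The knockout gives B, and the uninduced control gives B + S. Hence percentage inhibition is

100(1 − a) = 100 × (Δcontrol − Δdose)/(Δcontrol − Δknockout).

The denominator is S, which is negative for polysomes and positive for 60S and 80S. All three therefore estimate the same quantity. Average those whose S clearly exceeds noise, taking uncertainty from biological replicates.

For halfmers, S may be near zero. Pooling them with products understates inhibition, and normalising them amplifies noise, so report them separately.

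This composite remains unvalidated and need not track protein abundance linearly. Check that its components agree and that unstressed profiles stay steady across doses.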